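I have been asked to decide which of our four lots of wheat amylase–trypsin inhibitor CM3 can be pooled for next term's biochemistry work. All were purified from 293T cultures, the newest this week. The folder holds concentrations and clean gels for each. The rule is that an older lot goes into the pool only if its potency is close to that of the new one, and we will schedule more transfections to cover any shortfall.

Most people would rank the lots against α-amylase or trypsin. But CM3 from human cells can leave both enzymes untouched even when new, so I could get four zeros and discard usable protein. The pooling decision needs a real baseline, and the best-supported target for this material is α-glucosidase. That support is slim, so I will test the newest lot first.

I will preincubate a dilution series with yeast α-glucosidase at pH 6.8 and 37 °C for 15 minutes, add p-nitrophenyl-α-D-glucopyranoside at or below its Km, and record blank-corrected rates at 405 nm. Inhibition must rise with dose, acarbose must work, and a mock purification must do nothing. All lots need the same buffer, or leftover imidazole could pass for potency. If the new lot does not inhibit, I will try α-glucosidase from another source before judging it.

Each older lot then scores 100 × IC50(new) / IC50(older). Those within replicate scatter of 100% can be pooled, and their combined mass tells me how much more we must make.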